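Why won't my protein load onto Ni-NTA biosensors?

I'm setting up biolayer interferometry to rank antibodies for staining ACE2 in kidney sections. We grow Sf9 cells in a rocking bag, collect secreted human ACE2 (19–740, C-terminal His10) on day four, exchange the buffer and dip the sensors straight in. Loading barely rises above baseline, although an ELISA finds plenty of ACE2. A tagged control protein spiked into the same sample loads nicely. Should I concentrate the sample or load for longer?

Neither is likely to help much, because most of your ACE2 probably has no usable tag left. The ectodomain is an active zinc carboxypeptidase, and it can nibble away its C-terminal histidines while sitting in the bag. A nickel sensor depends on those residues just as a nickel column does. Probe your sample on two Westerns, one for ACE2 and one for His. A bright first blot and a dim second one point to missing tags.

Since you only measure binding, remake the construct with T371W. The larger side chain plugs the substrate pocket, so the tag survives, as do dimerization and binding outside the active site. Any antibody that targets the pocket itself needs checking against wild type.

I would then purify the mutant on nickel so you can load a known concentration. About 10 mg/L is a reasonable hope, though that figure rests on one Sf9 construct design, so try a small bag first.

Leave EDTA out. It also saves the tag if present from infection, but drops production to 1 mg/L or below, and carryover can strip nickel from your sensors.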